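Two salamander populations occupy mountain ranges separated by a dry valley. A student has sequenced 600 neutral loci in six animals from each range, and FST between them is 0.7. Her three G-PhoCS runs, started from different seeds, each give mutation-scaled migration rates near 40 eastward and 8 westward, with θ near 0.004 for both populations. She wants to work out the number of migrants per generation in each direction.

Migration leaves a directional record when a lineage sampled in one population traces back into a distinct second population. G-PhoCS measures this as M = m/μ, where m is the migrant fraction and μ the mutation rate. Since the recipient's θ = 4Nμ, it follows that Nm = Mθ/4.

Above roughly Nm = 1, near-panmixia probably blurs that record, and runs can disagree on direction. These salamanders, however, are strongly differentiated, and the runs agree. She can report 40 × 0.004/4 = 0.04 migrants per generation eastward and 0.008 westward, with their credible intervals.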